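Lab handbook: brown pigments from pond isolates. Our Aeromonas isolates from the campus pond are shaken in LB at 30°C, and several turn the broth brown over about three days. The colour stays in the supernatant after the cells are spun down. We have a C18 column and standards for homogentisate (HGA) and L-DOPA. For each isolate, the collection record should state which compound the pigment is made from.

A dark flask can be wrongly recorded as HGA-negative, because the free precursor disappears while colour is still building.

1. Watch a pilot flask to learn when browning begins, since onset varies with strain and conditions.
2. Collect at the first visible tint. Half a day earlier or later, there may be very little HGA.
3. Spin out the cells, add 100 µL of glacial acetic acid per mL, spin again and freeze at −20°C, to slow oxidation before HPLC.
4. Repeat any negative from brown broth with an earlier sample, because it cannot exclude pyomelanin.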